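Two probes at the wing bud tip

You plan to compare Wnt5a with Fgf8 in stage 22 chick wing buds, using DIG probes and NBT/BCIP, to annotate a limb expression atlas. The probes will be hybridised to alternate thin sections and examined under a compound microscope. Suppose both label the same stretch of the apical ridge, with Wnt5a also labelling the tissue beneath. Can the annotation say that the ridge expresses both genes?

**When to doubt an overlap.** False overlap arises when whole buds are stained separately, scanned and warped onto a common reference. Dark Fgf8 signal then maps below the ridge, into mesenchyme that does not express it. Fluorescent tyramide reduces the spread, and sections are used to establish which layer holds each transcript.

**What applies here.** Your hybridisation is already on sections. The ridge and mesenchyme are seen directly, with the stain in place, so the evidence depends on neither a scan nor a warp. Wnt5a does share the ridge with Fgf8, and there is no reason to change detection.

**What to do.** Develop the slides as usual, alongside your normal negative control. Find the boundary between epithelium and mesenchyme in each section, and check that neighbouring sections carry the two signals in the same part of the ridge. Photograph each pair at a magnification that shows both layers. Where the signals coincide, annotate that part of the ridge as expressing both genes, and enter the mesenchymal Wnt5a as a further domain.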